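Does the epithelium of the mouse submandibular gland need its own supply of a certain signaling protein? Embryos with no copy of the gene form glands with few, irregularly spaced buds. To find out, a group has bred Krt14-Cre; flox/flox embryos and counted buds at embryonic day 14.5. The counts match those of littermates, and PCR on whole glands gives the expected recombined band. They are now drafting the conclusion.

Start with what happens in each cell. Cre removes neither, one or both copies, giving cell fractions a, b and c, which sum to one. The deleted fraction of alleles is

p = b/2 + c.

Since b cannot be negative, c is at most p. Substituting b = 1 − a − c gives c = 2p − 1 + a. The null fraction therefore satisfies

max(0, 2p − 1) ≤ c ≤ p.

A recombined band shows only that p exceeds zero. Even at p = 0.9, some 10–20% of cells can still make the protein and may share it. Incomplete deletion thus pushes bud counts toward normal, and an early start does not guarantee a high p. The procedure follows from this.

1. Because p is unknown, measure it in sorted epithelium while buds are forming, or map loss with a probe inside the floxed exon. A reporter locus cannot supply this number.
2. Because p depends on the pairing of driver and allele, repeat with an independent epithelial driver and Cre-only controls. A later driver may reveal what the early one missed. If deletion is partial, consider flox/null embryos, in which one cut makes a cell null.
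3. Because deletion cannot affect events that preceded it, score structures formed after each driver starts. Follow the global phenotype by measuring branch angles and normalized spacing at several stages, and give the fraction of embryos affected.
4. Because drivers also differ in where they act, compare both efficiency and expression domain if they disagree.

The supportable conclusion is: "Bud number was unchanged in Krt14-Cre; flox/flox glands at day 14.5. As deletion may be incomplete, this does not exclude an epithelial requirement." Claim dispensability for these traits only after verifying timely, near-complete loss, ideally with two concordant drivers. Findings across laboratories are inconsistent, so measure p before assuming either outcome.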